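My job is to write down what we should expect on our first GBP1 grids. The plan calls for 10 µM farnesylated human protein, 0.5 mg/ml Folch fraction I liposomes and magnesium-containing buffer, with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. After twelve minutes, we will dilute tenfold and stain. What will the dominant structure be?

I needn't fear the assemblies collapsing as GTP runs out, since GDP with aluminium fluoride holds the activated state. But being activated tells me only that the anchor is exposed, and says nothing about its destination. Hydrophobic groups can escape water by huddling together as well as by entering a bilayer, so supplying a charged membrane doesn't guarantee its use.

For GBP1, the alternative is a soluble polymer with the farnesyl groups inside. I couldn't deduce the winner, but Folch is reported to leave mostly polymers, for unknown reasons. If I went looking for coats, I might label every round particle a coated vesicle and every striped one a tubule.

My prediction is therefore largely bare vesicles, with discs about 59 nm across and stacks with roughly 8 nm layers between them. A real coat would be a fringe about 28 nm thick following the membrane, although stain may shift these sizes. Since laboratories disagree, I'll check against a liposome-free grid and measure protein-to-lipid FRET. I'll also prepare brain polar lipid extract, which should give both a fringe and a FRET rise. If our Folch stays bare, the supplement to try is 25% cholesterol, as extra phosphatidylserine or PI(4,5)P2 fails to restore binding.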